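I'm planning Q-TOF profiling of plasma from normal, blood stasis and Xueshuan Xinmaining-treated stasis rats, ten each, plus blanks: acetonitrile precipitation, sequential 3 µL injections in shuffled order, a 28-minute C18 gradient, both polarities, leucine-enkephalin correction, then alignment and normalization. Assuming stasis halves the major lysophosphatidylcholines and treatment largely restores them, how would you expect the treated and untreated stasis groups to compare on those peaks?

Let's set the normal level at 1. Untreated stasis is then 0.5, and treated rats are perhaps 0.9, giving a true ratio of roughly 1.8. These lipids extract adequately with acetonitrile, retain well on C18 and ionize strongly.

We have at least fourteen hours of injections per polarity, so could drift erase that gap? Leucine-enkephalin corrects mass, not sensitivity, and response might wander by roughly 10 to 20%. But shuffling spreads that across the groups, and alignment handles modest retention shifts. Drift would have to be very large and track group membership to mislead us, so it should mainly add scatter.

We should also consider compression, because these peaks are abundant. If we normalize to total signal and they make up roughly 30% of it in normal rats, our 1.8 becomes about 1.6. Nonlinear response could trim it further, but erasing it would take near-complete saturation, which a diluted extract would readily reveal.

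So we should see clearly higher major lysophosphatidylcholine peaks in treated than in untreated stasis rats, by roughly 1.5 to 2 times, approaching the normal group. The direction should agree in both polarities.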